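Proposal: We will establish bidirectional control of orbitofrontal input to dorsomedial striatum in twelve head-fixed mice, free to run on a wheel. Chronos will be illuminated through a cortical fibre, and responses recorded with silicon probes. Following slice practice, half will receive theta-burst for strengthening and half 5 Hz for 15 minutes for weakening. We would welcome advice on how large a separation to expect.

Review: Both treatments are labelled by what they do in another setting. Such labels describe a stimulus and a preparation together, and may stop being true when either is replaced. Here "strengthening" and "weakening" come from slices, and both could overstate the awake effect by almost its entire size. You might get overlapping curves and decide that the pathway cannot be modified.

My starting expectation is little separation. With cortical Chronos stimulation in awake mice, theta-burst with 50 Hz bursts and 5 Hz trains both tend to leave this response near control levels. Five minutes at 60 Hz, however, depresses it strongly. That block contains 18,000 pulses against theta-burst's 400, so either dose or pattern could be responsible. The evidence is modest, and other labs do get slice-like outcomes in other awake preparations. The disagreement is unexplained, so please test the matter directly.

Make the first aim a screen. Keep both arms, and add a 60 Hz arm and a time-matched arm with test pulses only. Probe with 15 ms pulses at 0.2 Hz, setting power beforehand at roughly 8–30 mW, for 30 minutes before and after induction. Verify evoked spiking, and log wheel speed, since 60 Hz alters movement. Report each arm's change minus the controls' change, with a confidence interval across mice, and promise only the directions that this screen supports.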